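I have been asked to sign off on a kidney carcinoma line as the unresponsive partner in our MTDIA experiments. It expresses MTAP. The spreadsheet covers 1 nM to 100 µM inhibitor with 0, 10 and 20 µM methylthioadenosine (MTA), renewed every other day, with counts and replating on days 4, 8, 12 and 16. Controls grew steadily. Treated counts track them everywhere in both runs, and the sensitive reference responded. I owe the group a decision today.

What could make these flat curves misleading? If treatment had ended around day 6, I would worry about a slow responder. Such lines may buffer the inhibitor for a while, perhaps by increasing MTAP, and then show nanomolar sensitivity by day 12. Omitting MTA could also hide a response.

These counts run to day 16, however, with MTA supplied and the drug regularly renewed. The controls kept expanding, so crowding did not conceal a difference. There is no late downward drift to follow, even at 20 µM MTA. I can take the result at face value without requesting another run.

I will finish the routine calculation by adjusting for cells removed at each passage, dividing by the inhibitor-free count for the same day and MTA level, and plotting against dose. Since nothing approaches 0.5, I will record the IC50 as above 100 µM through day 16 at all three MTA levels. Then I will approve the line as our comparator under those culture conditions.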